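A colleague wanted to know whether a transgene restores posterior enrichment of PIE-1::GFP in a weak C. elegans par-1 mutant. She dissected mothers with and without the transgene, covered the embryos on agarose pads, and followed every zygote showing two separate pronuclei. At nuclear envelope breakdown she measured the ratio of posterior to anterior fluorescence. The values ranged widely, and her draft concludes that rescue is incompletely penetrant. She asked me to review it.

Reporting incomplete rescue could blame the transgene for scatter caused by the coverslip. Weakly polarizing zygotes can respond variably to compression during polarity establishment, and two pronuclei appear before that period ends. Identical mounts do not help if the strains differ in sensitivity. She should repeat the experiment, letting embryos polarize in the uterus. For both strains, she should accept only zygotes whose maternal pronucleus has begun migrating when the coverslip lands, or later ones, never waiting for younger ones. Support comes from one allele, so she should also compare early and late mounts herself.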